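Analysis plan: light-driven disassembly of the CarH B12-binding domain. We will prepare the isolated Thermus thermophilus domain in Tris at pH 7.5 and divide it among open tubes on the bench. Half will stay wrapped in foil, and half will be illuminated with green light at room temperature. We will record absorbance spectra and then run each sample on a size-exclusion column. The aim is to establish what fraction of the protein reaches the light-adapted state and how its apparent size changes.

The buffer would need changing if this study depended on keeping cob(I)alamin, or Co(I), alive without oxygen. In anaerobic samples of this domain, light-generated Co(I) turns into Co(II) faster in Tris than in phosphate, with the wild type fully converted in about an hour in Tris at room temperature. Work of that kind calls for phosphate.

Our tubes, however, are open to the air. Oxygen removes any Co(I) within milliseconds, so the slow anaerobic decay has no opportunity to influence the product. A buffer exchange would add handling without improving either measurement.

The analysis will therefore follow the standard course. We will subtract a buffer blank from each spectrum and treat photoconversion as complete when further illumination causes no further change. We will keep the dark controls shielded during chromatography, integrate the tetramer and monomer peaks, and compare their proportions and elution volumes between treatments. The report will state the buffer concentration, pH, temperature and light exposure. All samples will be prepared, illuminated and run in Tris as planned.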